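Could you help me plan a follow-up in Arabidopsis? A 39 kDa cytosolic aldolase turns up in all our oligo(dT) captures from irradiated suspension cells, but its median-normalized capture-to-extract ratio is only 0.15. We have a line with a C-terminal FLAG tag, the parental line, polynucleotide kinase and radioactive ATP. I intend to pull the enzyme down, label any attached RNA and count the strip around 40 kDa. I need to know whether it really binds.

Keep the membrane whole. A ratio of 0.15 could reflect a scarce form that binds well and runs far from 40 kDa, which your strip would miss.

1. Prepare tagged cells with and without UV, irradiated parental cells and a known RNA binder. Save inputs, immunoprecipitate, wash with 1 M NaCl, trim with RNase and end-label. Run inputs and eluates, then transfer.

2. Image all the radioactivity, then probe the same membrane for FLAG, taking short and long exposures.

3. Compare every radioactive band with every FLAG band, regardless of size. Both signals must be missing from the parental sample. Label lacking a FLAG counterpart may belong to a partner.

4. Examine each matched position without UV. An unlabeled FLAG band there means crosslinked RNA does not explain its mobility. If the band appears only after UV, consider an RNA adduct or crosslinked partner and titrate the RNase.

5. Test for cleavage after lysis, particularly below 40 kDa, even if the band is present without UV. See whether it increases in incubated lysate, decreases with protease inhibitors or is lost with an N-terminal tag.

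6. For each species, calculate (radioactivity − background) / its own unsaturated FLAG signal. Using total FLAG understates the labeling of a form making up fraction f by a factor of 1/f. Estimate its cellular share from the input, since purification may enrich it.

7. If a treatment or mutant improves capture, repeat the assay there. The minor form and its label should increase together.

Report a binding subpopulation only if the matched label depends on UV and the tag, and cleavage in the lysate is excluded. Evidence for this pattern is limited, so follow up with denaturing repurification and mass spectrometry to identify the species. A blank main band may hold poorly labeled RNA, and an entirely blank lane leaves binding unconfirmed, since crosslinking can be inefficient.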